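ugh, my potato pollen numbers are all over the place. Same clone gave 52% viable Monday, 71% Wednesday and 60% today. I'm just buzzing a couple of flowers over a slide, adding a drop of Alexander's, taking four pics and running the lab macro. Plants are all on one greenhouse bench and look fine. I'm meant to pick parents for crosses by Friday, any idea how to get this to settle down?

My best bet is sampling. Flowers differ, and four pictures may hold too few grains: with 100 counted, chance alone gives about ±10 points.

Try these fixes, likeliest cause first:

- Pool pollen from five to ten freshly opened flowers per clone, at the same time each morning, to even out flower differences.
- Stir it into the stain in a tube and remix before each drop. Use just enough to fill the coverslip, since empty grains drift to the edges.
- Count at least 300 grains on each of three slides, following a fixed edge-to-edge pattern.
- Keep staining time constant (try 30 minutes), and lock exposure and white balance so the macro sees consistent colors.

To find the culprit, first hand-count Monday's and Wednesday's pictures. If the gap disappears, adjust the macro's thresholds. Otherwise, make three slides from one tube. Agreement within about five points of their mean suggests the flowers were varying, while wider scatter points to mixing or staining.

For Friday, sort clones into good, marginal and poor rather than ranking them closely. At 52 to 71%, this one is already a usable male, and poor stainers can often serve as females. Staining overestimates fertility, so if the numbers stay noisy, favor heavy pollen shedders and keep a backup male for each important cross.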